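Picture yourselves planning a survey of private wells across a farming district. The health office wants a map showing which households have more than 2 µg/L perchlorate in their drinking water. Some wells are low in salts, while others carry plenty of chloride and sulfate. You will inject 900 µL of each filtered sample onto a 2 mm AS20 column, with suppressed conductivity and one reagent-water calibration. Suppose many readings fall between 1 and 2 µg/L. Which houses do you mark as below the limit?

Hold off on those borderline houses. With injections this large, the water's own matrix can shrink the perchlorate peak. In moderately mineralized drinking water, you can lose a third or more near 1 µg/L, and 10–20% near 5. Your map could then miss affected families while every standard looks perfect.

You can't borrow those percentages, because results vary between laboratories and between waters. So take each borderline well and run it as collected, run it with 2 µg/L added, and run a 2 µg/L standard, all three in triplicate. Subtract the first area from the second, divide by the third and multiply by 100. That is your recovery.

If it's 85–115%, keep the method. If it's low, first try 500 µL, which still reaches about 1.5 µg/L. Next try a barium/silver/hydrogen cartridge, checking recovery after each change. Don't divide a reading by its recovery and announce an exceedance. Mark that well as unresolved, rerun it by a method that passes, and color the map from the new result.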